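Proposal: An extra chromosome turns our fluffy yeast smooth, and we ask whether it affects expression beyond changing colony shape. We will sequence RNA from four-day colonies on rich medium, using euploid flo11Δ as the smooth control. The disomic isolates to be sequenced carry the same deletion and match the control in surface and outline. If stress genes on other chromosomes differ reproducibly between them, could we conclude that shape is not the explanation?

Review: I paused at the use of a deletion to supply smoothness. Removing a gene often disables several functions, and the one we had in mind gets credit for everything. Deleting FLO11 changes many transcripts that smoothness alone leaves untouched, probably through feedback on its regulators. Comparing it with a fluffy parent can therefore exaggerate the effect of shape.

That error needs the deletion to differ between the strains compared. Here both carry it, and their colonies look alike, so neither Flo11 nor shape varies. A reproducible difference would point to another effect of the extra chromosome in this background. Your conclusion would follow, and I recommend running the comparison as written.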